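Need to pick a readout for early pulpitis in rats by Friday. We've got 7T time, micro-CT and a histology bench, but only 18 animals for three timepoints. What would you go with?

I'd make histology the primary readout, with six rats per timepoint. Early pulpitis means dilated vessels and infiltrating neutrophils, which sections show directly. Micro-CT can't see inflamed pulp, and rat molar pulp spans only a few voxels at 7T. Healthy pulp horns in young rats are also usually bright on T2-weighted images, so a mildly inflamed horn can look just like a normal one.

Assuming you're inducing it by drilling, I'd do the following:

1. Treat one maxillary first molar per rat, randomizing the side, and keep the opposite tooth as a paired control.
2. Collect at 6, 24 and 72 hours after pulp exposure, since necrosis increasingly takes over after that. For cavities without exposure, use 1, 3 and 7 days.
3. Fix in 4% paraformaldehyde for 24 to 48 hours, then run micro-CT at about 10 µm to check cavity depth.
4. Decalcify in 10% EDTA, pH 7.4, for three to four weeks and cut 5 µm mesiodistal sections.
5. Count neutrophils beneath the injury on three coded H&E sections per tooth, averaging them so the rat remains your statistical unit. Myeloperoxidase staining makes counting easier.

MRI is worth adding only if you must follow later spread in individual teeth and already have a working surface coil protocol. In that case, scan the final six rats at baseline and each timepoint.

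Practice sectioning on spare jaws first, because a badly oriented block can cost you the whole pulp horn.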